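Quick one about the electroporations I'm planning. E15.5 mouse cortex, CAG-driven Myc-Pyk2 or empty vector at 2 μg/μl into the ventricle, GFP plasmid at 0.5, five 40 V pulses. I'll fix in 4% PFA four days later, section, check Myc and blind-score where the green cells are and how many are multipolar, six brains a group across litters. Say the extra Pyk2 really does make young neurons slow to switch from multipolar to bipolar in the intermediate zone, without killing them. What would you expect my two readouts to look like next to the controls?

Cells electroporated at E15.5 mainly become upper-layer neurons. They leave the ventricular zone, spend roughly a day or more as multipolar cells in the subventricular and lower intermediate zones, then become bipolar and climb radial glia. Four days later, many control cells should have entered the cortical plate, with others still travelling. Fixation therefore falls in a good window for seeing a delayed switch.

One concern is that CAG also drives Pyk2 in progenitors, where altered cell-cycle exit or radial glial structure could leave green cells too deep. To obscure the predicted result, however, that effect would have to be large enough to offset the delay or keep most cells from reaching the intermediate zone. Nothing given suggests this. Plasmid is diluted in dividing progenitors but retained in neurons, and untransfected glia supply much of the scaffold. Progenitor expression would matter for proving where Pyk2 acts, which a neuronal promoter such as NeuroD1 could address, but it does not change the prediction when the neuronal delay is taken as given.

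Another concern is that some green cells may lack Pyk2 and dilute the difference. Most would have to escape to hide a substantial delay, whereas co-electroporation with a fourfold excess of the Pyk2 plasmid should put it in the large majority, as the Myc stain can confirm.

Both readouts should therefore shift together. Compared with empty vector, Pyk2 brains should have a larger share of green cells in the intermediate zone and a smaller share in the cortical plate, especially its upper part. The multipolar fraction should be higher, most clearly in the intermediate zone, with correspondingly fewer bipolar cells bearing a pia-directed leading process. Total green cell numbers should be broadly similar, and some Pyk2 cells should still reach the plate because the switch is slowed rather than blocked.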